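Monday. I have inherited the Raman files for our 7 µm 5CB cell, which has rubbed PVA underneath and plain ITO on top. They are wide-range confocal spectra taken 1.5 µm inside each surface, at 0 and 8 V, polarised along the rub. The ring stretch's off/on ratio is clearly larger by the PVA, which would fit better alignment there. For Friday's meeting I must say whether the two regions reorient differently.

I'll start by scaling each ring stretch to its own spectrum's 625 cm⁻¹ peak, then recalculate off over on at both surfaces. That peak should ignore orientation, which I'll confirm by turning the polarisation on an untwisted, well-aligned sample.

The PVA explanation is tempting, but applying 8 V also changes the refractive index. The focus deforms, and the two depths gain or lose signal unequally. This could produce most of the contrast. On Friday I'll claim different reorientation only if the scaled ratios still disagree after allowing for noise in the reference.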